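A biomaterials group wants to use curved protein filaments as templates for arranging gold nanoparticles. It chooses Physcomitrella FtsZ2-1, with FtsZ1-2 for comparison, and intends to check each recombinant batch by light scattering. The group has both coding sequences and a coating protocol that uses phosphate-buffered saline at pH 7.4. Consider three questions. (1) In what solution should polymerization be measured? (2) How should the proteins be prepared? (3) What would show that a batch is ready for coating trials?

**Answer 1.** Measure it in sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, titrated with KOH. The saline is unsuitable because these proteins aggregate around neutral pH and are inhibited by sodium. Imitating the stroma or borrowing an Arabidopsis FtsZ buffer is also a poor start, and increasing KCl causes precipitation.

**Answer 2.** The priority is to keep them alkaline from the moment the cells break. Leave out the predicted transit peptides, which span 42 residues in FtsZ2-1 and 86 in FtsZ1-2, and attach a cleavable N-terminal His₆-SUMO tag. Express by autoinduction at 22–25 °C. Lyse and purify in 25–50 mM glycine-KOH pH 9.5 containing 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, then cut off the tag with 0.5 mM GDP as a stabilizer.

Which gel-filtration buffer suits which isoform is unsettled. Exchange one small portion into pH 9.5 with 150 mM KCl and another into pH 10.5 with 50 mM KCl. Spin both, and adopt whichever leaves more protein dissolved.

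**Answer 3.** A good batch forms filaments only when given GTP. Put 7.5 µM protein in the pH 10 buffer at 25 °C, supply 5 mM GTP, and watch for a delayed rise in scattering at 350 nm. Since aggregates scatter too, image samples with and without nucleotide. After 5–10 minutes, apply each to a grid for 30 seconds with the glycerol still present, rinse three times with water, and stain with 2% uranyl acetate. Look for thin, mostly curved FtsZ2-1 filaments and straight FtsZ1-2 bundles.

Support for these conditions is qualitative and covers only tag-free protein. Any version carrying a gold-binding tag needs its own small solubility test, and the coating chemistry needs checking in the alkaline buffer.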